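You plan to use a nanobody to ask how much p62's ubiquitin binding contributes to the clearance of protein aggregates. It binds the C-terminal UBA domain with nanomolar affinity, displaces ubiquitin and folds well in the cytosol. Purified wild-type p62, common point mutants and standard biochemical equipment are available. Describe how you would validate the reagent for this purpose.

**Model answer.** The experiment treats a binder to one domain of a self-assembling protein as an inhibitor of that domain alone. Yet binding can also disturb assembly directed from elsewhere in the chain, removing two functions at once. Since p62 oligomerization supports autophagic capture, reduced clearance could then be credited wholly to ubiquitin binding, overstating its contribution.

One UBA nanobody does disrupt p62 oligomers despite an intact N-terminal PB1 domain. The mechanism is unknown, so each binder needs its own test.

Run wild-type p62 and assembly-defective K7A/D69A by size exclusion, and the nanobody alone. Titrate nanobody into fixed p62 until it exceeds the subunits, with free binder well above the dissociation constant. Collect all fractions, and use gels to see whether full-length p62 moves from the void toward the mutant. Confirm by counting large particles in negative stain. Accept the nanobody as a selective blocker only if the oligomers persist.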